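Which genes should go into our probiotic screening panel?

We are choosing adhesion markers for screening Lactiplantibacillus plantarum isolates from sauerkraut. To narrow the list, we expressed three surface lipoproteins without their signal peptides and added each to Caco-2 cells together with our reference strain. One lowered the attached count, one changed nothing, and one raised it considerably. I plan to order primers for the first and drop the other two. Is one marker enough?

Don't drop those two yet. A full-length adhesin can rebind bacteria and tether them to cells, hiding competition or even raising attachment tenfold. Your panel could therefore omit real adhesins.

Test each protein's binding to bacteria and Caco-2 cells separately by flow cytometry, with antibody-only controls. Where both bind, trim the protein, starting with its N-terminal region, until only cell binding remains. Repeat the assay with fragment, full-length and irrelevant proteins side by side. Keep any candidate whose verified fragment lowers attachment, even if its full-length version raises it.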